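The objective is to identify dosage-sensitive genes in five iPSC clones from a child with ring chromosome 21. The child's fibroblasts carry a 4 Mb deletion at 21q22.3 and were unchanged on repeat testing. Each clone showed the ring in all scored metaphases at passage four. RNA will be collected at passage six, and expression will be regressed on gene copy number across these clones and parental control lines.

Copy number will come from each clone's own SNP array, run on half of the passage-six cell suspension. The fibroblast and metaphase results cannot supply it, because a ring may lose much more of 21q within a few passages and still be scored as present.

After calibration on known regions, each segment's log2 ratio L will enter the regression as C = 2 × 2^L. Gains will be marked separately, as will two-copy, fully homozygous chromosomes, which indicate ring replacement. The original 4 Mb boundary will apply only to clones whose matched DNA confirms it.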